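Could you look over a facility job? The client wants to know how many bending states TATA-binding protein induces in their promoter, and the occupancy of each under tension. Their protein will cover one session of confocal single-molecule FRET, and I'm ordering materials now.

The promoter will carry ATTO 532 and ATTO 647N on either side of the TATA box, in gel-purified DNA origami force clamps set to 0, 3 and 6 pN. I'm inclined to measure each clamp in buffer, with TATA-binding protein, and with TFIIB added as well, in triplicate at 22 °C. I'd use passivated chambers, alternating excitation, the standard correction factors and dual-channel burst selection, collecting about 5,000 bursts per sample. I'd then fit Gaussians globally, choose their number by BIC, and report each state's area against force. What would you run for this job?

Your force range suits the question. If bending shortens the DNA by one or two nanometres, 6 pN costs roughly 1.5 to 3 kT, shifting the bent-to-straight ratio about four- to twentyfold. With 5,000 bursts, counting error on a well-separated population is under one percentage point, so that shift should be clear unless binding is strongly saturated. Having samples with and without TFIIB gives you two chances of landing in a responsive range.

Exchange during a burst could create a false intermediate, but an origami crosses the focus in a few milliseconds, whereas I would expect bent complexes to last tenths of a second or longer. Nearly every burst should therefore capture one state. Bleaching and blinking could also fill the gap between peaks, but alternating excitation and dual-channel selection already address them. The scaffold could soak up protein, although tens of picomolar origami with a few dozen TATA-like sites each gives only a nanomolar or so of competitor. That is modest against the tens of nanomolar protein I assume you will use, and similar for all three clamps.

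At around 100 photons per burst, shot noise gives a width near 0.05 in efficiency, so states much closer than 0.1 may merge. Overcounting is also possible, so what besides bending could make a peak appear only when protein is added? Every sample contains origami, and buffer controls cannot reveal an effect that needs protein and origami together. Such an effect has been observed experimentally in this system, though the evidence is limited, and could not be predicted from the design. A population near 0.4–0.5 in efficiency tends to appear on clamps with protein, even at zero force, but not on free DNA. BIC could easily count it as an intermediate.

Add a free duplex with the identical sequence and dyes to your order. Run it alone, with TATA-binding protein and with both proteins, matching the clamps' buffer, concentrations and burst selection. Duplicates throughout would make 24 samples, sixteen with protein, which fits your supply. Assign states from the duplex, since a real bend could also lie in that range. Treat density that is absent there but steady across forces and proteins as background of fixed area, and calculate occupancies from the remaining peaks.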